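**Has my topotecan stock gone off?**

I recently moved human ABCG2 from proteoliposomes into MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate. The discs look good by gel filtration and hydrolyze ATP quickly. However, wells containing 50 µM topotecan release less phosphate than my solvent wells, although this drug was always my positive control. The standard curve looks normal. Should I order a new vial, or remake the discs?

Run that same vial on your discs and on proteoliposomes side by side, giving each its own solvent, 50 µM estrone-3-sulfate and Ko143 controls. With healthy reagents, expect topotecan to raise the liposome rate and lower the disc rate. Estrone-3-sulfate should raise both, showing that the discs can go faster, and Ko143 should suppress both.

A positive control need not stay positive in another membrane. Approximately, v = (1 − f) × v_empty + f × v_loaded, where f is the share of pumps carrying drug. In liposomes, empty ABCG2 is sluggish, so loading topotecan helps. In discs, the empty pump is fast enough that loading topotecan holds it back, probably because this bulkier substrate delays closure. A new vial would not change that.

Compare absolute rates too, as your slowed discs may still beat your stimulated liposomes. The evidence behind this pattern is limited, and sterol differences could contribute, so titrate the drug and repeat with another reconstitution. If you need to show that your protein transports it, measure vesicle uptake directly.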